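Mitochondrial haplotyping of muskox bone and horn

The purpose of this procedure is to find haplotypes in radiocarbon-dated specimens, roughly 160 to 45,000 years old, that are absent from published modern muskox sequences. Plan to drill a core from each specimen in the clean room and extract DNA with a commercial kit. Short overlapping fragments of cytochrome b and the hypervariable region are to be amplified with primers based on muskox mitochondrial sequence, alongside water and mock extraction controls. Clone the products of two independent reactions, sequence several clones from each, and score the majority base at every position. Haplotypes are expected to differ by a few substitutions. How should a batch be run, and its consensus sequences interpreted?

Run small batches, carrying mock extractions and water controls through every step and keeping amplified DNA out of the clean room. Call a consensus for each reaction separately. When the controls are blank and both reactions and the overlapping fragments agree, accept the sequence as the specimen's haplotype. Settle disagreements with a third reaction, and repeat any batch with a positive control blank. Report a haplotype as absent from published modern sequences if it differs from all of them at a confirmed position within the shared region.

The main threat to differences this small is cytosine deamination, which produces false C-to-T and G-to-A changes. If a reaction starts from one damaged molecule, every clone can carry the same error. However, two independent reactions start from different molecules and are unlikely to be wrong at the same position. Sequencing several clones removes scattered polymerase errors, while the controls monitor reagent contamination and carryover. Substitutions reproduced in both reactions can therefore be read as real, even when only a few distinguish the haplotypes.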